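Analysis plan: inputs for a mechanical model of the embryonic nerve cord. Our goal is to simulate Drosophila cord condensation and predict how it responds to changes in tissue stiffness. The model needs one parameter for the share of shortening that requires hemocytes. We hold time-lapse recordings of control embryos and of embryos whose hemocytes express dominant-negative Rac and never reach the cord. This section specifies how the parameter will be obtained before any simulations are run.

The parameter will come from new recordings of embryos that form no hemocytes. The Rac recordings will be excluded from fitting because immobilized hemocytes continue loading the head with collagen IV. Gut herniation, cord distortion and a more complete arrest than hemocyte loss produces would enter the model as hemocyte dependence and bias its predictions.

1. We will use a serpent allele that abolishes hemocyte formation, a GAL4-independent cord label, and a marked homolog to identify sibling controls.
2. Parallel collections will be stained at stages 13–14 and later, with hemocytes counted across the entire embryo.
3. Tail position and cord length will be recorded every few minutes from stage 15 for about twelve hours. Herniated, kinked or severed specimens will be tallied and analyzed separately.
4. At matched ages, we will compute S = (initial length − final length)/initial length and set the parameter to 1 − S(depleted)/S(control).

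Existing evidence is too sparse to justify rescaling the Rac values, although comparing our two datasets will test the direction of the bias. The parameter will represent all hemocyte functions, including corpse clearance, and will not be labeled a collagen term.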